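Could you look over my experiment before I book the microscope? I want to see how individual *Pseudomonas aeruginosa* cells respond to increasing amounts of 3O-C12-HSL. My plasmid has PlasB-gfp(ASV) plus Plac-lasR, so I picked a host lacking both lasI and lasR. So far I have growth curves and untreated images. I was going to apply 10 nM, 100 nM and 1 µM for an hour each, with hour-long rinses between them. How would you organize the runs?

I would change hosts first. Plac-lasR can leave your double mutant unresponsive, so use ΔlasI with native lasR until you demonstrate complementation. Experience elsewhere is mixed, so compare both strains after six hours with solvent or 1 µM signal.

Give each dose fresh, uninduced cells and at least six hours. GFP(ASV) may take six hours to halve, so your rinses probably won't reset it.

Your highest dose might also fall short. Pilot log-spaced concentrations from 1 nM through 10 µM or beyond, verify a plateau, then cluster doses around the midpoint.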